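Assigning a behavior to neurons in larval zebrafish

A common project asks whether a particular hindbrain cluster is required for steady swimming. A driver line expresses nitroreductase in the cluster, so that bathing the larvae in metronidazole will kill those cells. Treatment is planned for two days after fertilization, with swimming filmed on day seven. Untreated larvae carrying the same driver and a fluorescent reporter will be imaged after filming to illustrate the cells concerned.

Image the reporter when the drug is applied, repeat the imaging at the age of testing, and count every population seen on either occasion. The drug acts on cells that are susceptible during exposure, and an older larva may not display them all.

This difficulty is established in newborn mice. With the thalamic driver Slc6a4-Cre (208Ito), ablation at birth roughly halves the marker-positive neurons of somatosensory layer 6, whose weak fluorescence is lost over the following week. For a fish line, that is grounds for checking, and it does not predict the site or size of any extra loss.

Begin by listing the labeled populations at both ages, taking care to include the faintest. After treatment, identify them with markers that do not depend on the driver and count them within regions of fixed size. Express each as 100 × ablated count / control count. The controls should be driver-negative siblings bathed in the same drug, so that its general effects appear in both groups. Labeling identifies candidates, and these numbers show which were actually depleted.

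When an unintended group is reduced, stain it for nitroreductase at the treatment age. Finding the enzyme supports direct killing, although cells might also die or lose a marker when their partners disappear. To locate the loss in time, stain a fresh batch of larvae for dying cells each day. Dead cells are cleared, so an uneventful series cannot overrule a shortage of survivors.

Then separate the components of the lesion. Remove the hindbrain cluster by a route independent of the driver, for which laser ablation may be worth trying, and ask whether swimming changes in the same direction. In other larvae, remove only the unintended group. Normal swimming in those animals is informative only when their depletion matches the original.

Until the counts clear them, keep all populations labeled during treatment among the possible causes of the swimming defect.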